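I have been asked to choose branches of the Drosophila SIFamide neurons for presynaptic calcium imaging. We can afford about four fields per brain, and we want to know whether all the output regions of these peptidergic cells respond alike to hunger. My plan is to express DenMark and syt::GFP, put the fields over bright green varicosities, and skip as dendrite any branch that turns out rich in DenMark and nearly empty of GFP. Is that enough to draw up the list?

The skipping worries me. Larval CCAP neurons have midline arbors with just that appearance, and they make clear-vesicle output synapses. My own hunch is that syt::GFP favours dense-core vesicles. SIFamide cells may behave differently, but bright varicosities won't tell me, since CCAP cells have those too.

So I need separate crosses of our driver to syt::GFP and nsyb::GFP, stained identically for GFP and SIFamide. In each brain I'll compare the supposed dendrite with a peptide-rich branch. Peptide-free stretches that only nsyb::GFP picks up become candidates, though on a primary neurite they may well be cargo passing through.

Confirming a candidate takes immunogold electron microscopy, looking for clustered clear vesicles or a dense bar facing a postsynaptic thickening, with or without a T-bar. If we can't get microscope time, I'll start by validating an active-zone reporter in these cells.

Even nsyb::GFP misses parts of the CCAP arbors, so I'll log doubly blank branches as "output undetected". I'll set up both crosses now and reserve one imaging field for the branches I was going to skip.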